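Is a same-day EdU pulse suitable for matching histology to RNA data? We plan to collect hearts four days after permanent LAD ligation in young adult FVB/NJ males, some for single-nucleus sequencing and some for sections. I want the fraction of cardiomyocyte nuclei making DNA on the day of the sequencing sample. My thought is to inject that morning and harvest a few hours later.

Yes, it is. An early pulse misleads when it is taken to represent the whole response, since labeling in these mice peaks around days 12–15 and is roughly tenfold lower, or lower still, in week one. Your measurement has to describe day 4, so that is when the EdU belongs. Expect very few positive cardiomyocytes. Identify their nuclei with a Tnnt2 intronic probe, count plenty, and use labeled interstitial cells to confirm delivery and staining. Go ahead with the morning pulse and report it as DNA synthesis on day 4.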